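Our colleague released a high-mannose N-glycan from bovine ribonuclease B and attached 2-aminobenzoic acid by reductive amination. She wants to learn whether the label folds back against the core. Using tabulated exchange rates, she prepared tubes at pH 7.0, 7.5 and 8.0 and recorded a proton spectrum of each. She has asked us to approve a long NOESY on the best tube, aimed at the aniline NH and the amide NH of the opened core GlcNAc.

The series should be extended before the NOESY is booked, because all three tubes may lie below the optimum. Tabulated rates imply that the amide will vanish above pH 9, yet in this type of linker it can still give restraints there. The aniline NH probably keeps exchanging through protonation in mildly alkaline water, so it benefits from more base.

The rates balance at pH = [pKw + log10(kA/kB)]/2, where kA describes acid catalysis at the aniline and kB describes base catalysis at the amide. Tenfold errors in both can shift the answer by one unit, the entire width of her series. We recommend the following procedure.

1. Use 95% H2O and 5% D2O, and regard pH 9.4 as the favorite. Its support is limited to one hyaluronan derivative, so her own spectra must decide.
2. Cover pH 6 to about 10 with 1D spectra, adding extra points above 8.5. Work at the planned NOESY temperature, and try cooling if the peaks are marginal.
3. Track each linker NH separately, remembering that exchange at rate k adds roughly k/π hertz of width. The intact core GlcNAc is no substitute for the opened one. Run the NOESY where the weaker linker signal is at its best.
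4. Assign protons and carbons at that pH and at pH 6. Nearly identical shifts support one conformation across the interval. Large changes mean that any folding she finds might occur only in base.
5. Check the shifts against the unlabeled glycan, keeping that reference out of alkali because it can epimerize or degrade. Use known conformations for unaffected residues, and fit the opened residue as an ensemble from its own NOEs and three-bond couplings.
6. Measure the NH temperature coefficients. A small magnitude for the aniline NH would suggest a hydrogen bond to the ortho carboxylate.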